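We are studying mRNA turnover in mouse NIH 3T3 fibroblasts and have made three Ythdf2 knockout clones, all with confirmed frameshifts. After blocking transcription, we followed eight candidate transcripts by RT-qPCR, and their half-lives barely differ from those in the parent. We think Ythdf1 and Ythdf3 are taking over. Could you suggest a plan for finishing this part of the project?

The usual plan would add clones and a rescue, but that never establishes which family members your cells started with. A silent Ythdf2 would give the same unchanged half-lives. Such gaps can occur in wild-type lines: human HAP1 can lack FASTKD2, though laboratories disagree. That predicts nothing about your fibroblasts, so test them.

Begin with RT-PCR and paralog-specific immunoblots for all three genes in your parental stock, beside mouse cells known to express each. If YTHDF2 is absent, use another line, or compare introduced Ythdf2 with empty vector. If a relative is absent, report it and limit your claim to the one expressed. Restoring it in parent and knockout would show what losing YTHDF2 alone does.

Then blot the clones for the family and associated decay factors. A relative may have risen or fallen, and rescue should reverse that change. Test compensation by comparing single and double knockouts for each transcript, including precursor and mature forms, and measure translation before drawing functional conclusions.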